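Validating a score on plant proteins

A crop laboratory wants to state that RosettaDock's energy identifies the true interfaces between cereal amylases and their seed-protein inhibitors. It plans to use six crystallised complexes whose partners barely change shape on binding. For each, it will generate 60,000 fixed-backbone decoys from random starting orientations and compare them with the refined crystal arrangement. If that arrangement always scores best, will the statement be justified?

That outcome alone would not justify it. The known structure is placed in its energy funnel, while every competitor has to be located by the search. For fairly rigid complexes, random starts can leave deeper non-native funnels almost unsampled, even with twice the planned number of decoys. A faulty energy then looks correct.

Apparent passes therefore need a stronger search. ReplicaDock reaches lower refined energies at a cost similar to a large random-start run, and often exposes the missing funnels. It differs in several ways besides replica exchange, so adopt it whole before altering anything.

1. Run four low-resolution trajectories, each of five million unbiased Monte Carlo steps. Choose three temperatures that span bound to unbound states and give about 25% exchange. Attempt swaps and save poses every 1,000 steps.
2. Hold the partners near each other with an encounter constraint allowing an 8 Å gap. In two trajectories, cap the contact reward at −10 Rosetta units.
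3. Remove only the hottest level and poses with interchain_cen above 10. Refine the roughly 36,000 that remain.
4. Superimpose the unbound monomers on the known complex and refine this 1,000 times by the same procedure.
5. Overlay the sets on a plot of interface energy against interface RMSD, and look for populated non-native funnels below the native.
6. Test any such funnel again with bound backbones and equal refinement effort, because unbound backbones or fewer refinements could handicap the native. If random-start decoys already win clearly, begin here.

A cheaper route replaces the first three steps with 54,000 ZDOCK poses, of which the top 36,000 are refined identically. The search costs about 1% as much before refinement, but generally yields higher energies and slightly fewer distinct funnels. Both routes sometimes miss basins.

Fail a complex when a clearly deeper false funnel survives the checks. Pass it provisionally when the native stays lowest with unbound backbones and independent trajectories with the same cap setting populate the same regions. Call every other case inconclusive, and base the statement on those verdicts.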